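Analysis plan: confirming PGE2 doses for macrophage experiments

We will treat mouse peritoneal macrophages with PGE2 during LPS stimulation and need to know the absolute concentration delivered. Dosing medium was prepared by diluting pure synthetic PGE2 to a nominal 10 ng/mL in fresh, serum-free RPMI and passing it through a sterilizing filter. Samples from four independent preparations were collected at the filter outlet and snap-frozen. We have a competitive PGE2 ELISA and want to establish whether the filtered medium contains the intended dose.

The ELISA is suitable for these samples. Overestimation is a concern in supernatants from activated macrophages, where the antibody probably also detects other cyclooxygenase products, such as PGD2 and thromboxane. Our samples have never contacted cells or serum, and synthetic PGE2 is the only prostaglandin put into them. We will therefore read the kit in the ordinary way.

1. We will thaw the samples once, on ice, and assay them promptly.
2. We will prepare the standards in the same serum-free RPMI and include medium blanks, nonspecific binding wells and maximum binding wells.
3. Each preparation will be run in duplicate at two dilutions chosen to fall in the central part of the curve. A sample with a known PGE2 spike will test recovery.
4. We will subtract nonspecific binding, express each signal as a fraction of maximum binding, and fit a four-parameter logistic curve to the standards.
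5. We will interpolate each sample and multiply by its dilution factor. Samples that fall outside the working range, or miss the kit's limits for precision or recovery, will be repeated.
6. We will report the mean and standard deviation of the four preparations as PGE2, converting ng/mL to nM by multiplying by 2.84. The nominal dose is thus 28.4 nM.
7. We will divide measured by nominal concentration and accept values from 0.8 to 1.2. Outside that range, we will review the stock, dilution and filtration and prepare the medium again.

This plan covers the dosing medium only. If we later need absolute PGE2 concentrations from the stimulated cultures, we will check the kit on paired aliquots against liquid chromatography with tandem mass spectrometry, using a deuterated internal standard, since evidence on overestimation in such samples is mixed. The present measurement needs no such comparison.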